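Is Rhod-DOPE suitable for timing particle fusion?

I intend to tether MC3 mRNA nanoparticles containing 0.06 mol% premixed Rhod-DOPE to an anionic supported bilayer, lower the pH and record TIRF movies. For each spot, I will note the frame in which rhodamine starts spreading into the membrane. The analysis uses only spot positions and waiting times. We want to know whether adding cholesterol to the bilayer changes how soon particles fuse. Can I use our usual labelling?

Yes, your usual labelling suits this experiment, because all you take from each spot is a position and a time.

This dye causes trouble when its brightness is interpreted as surface area. In MC3 mRNA particles formed at pH 3.0, with little PEG-lipid and radii around 75 nm, premixed Rhod-DOPE tracks volume, leaving the cargo-to-rhodamine ratio almost constant across sizes. Someone sizing those particles needs the cube root of brightness, and someone measuring area should swap 0.35 mol% of the DMPE-PEG for Atto-488-DMPE-PEG. You are neither sizing nor normalizing cargo. Dye spreading into the bilayer marks lipid transfer wherever in the particle it started.

Run the assay in the ordinary way:

1. Tether particles sparsely enough that neighbouring spots are well separated, and rinse away the free ones.
2. Record a short baseline at neutral pH to locate them, using illumination low enough to keep them visible for the whole movie.
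3. Exchange to acidic buffer while recording, and take its arrival as time zero. Keep the flow, temperature and frame rate the same for both bilayers.
4. Follow the signal in a small circle on each spot and in a ring around it. Score fusion at the first frame in which fluorescence moves outward into the ring.
5. Treat a spot that vanishes without spreading as lost from observation at that time. Keep spots that remain unfused at the end in the analysis too, as censored observations.
6. Plot the fraction still unfused against time for each bilayer, and repeat on independently prepared bilayers.

Describe the results as waiting times to lipid mixing, since that is the event you are scoring. Keep the Rhod-DOPE as it is, and compare the curves with and without cholesterol.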